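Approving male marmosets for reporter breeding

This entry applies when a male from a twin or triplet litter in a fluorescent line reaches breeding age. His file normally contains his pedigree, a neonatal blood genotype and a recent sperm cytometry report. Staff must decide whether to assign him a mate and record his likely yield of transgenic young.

1. Mark him unconfirmed if any littermate is transgenic or untested, because siblings share blood stem cells.
2. Set aside the fluorescence score. Sparse evidence shows that non-carriers can reach about one-third positive sperm.
3. Freeze and thaw cultured skin fibroblasts, then regrow them for at least five days, which depletes blood-derived cells.
4. Run controlled transgene PCR on fibroblasts and sperm, because transmission depends on DNA. Recheck unclear results on purified sperm to exclude immune cells.
5. Approve him and forecast yield only when both are positive. Two negatives predict no transmission.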